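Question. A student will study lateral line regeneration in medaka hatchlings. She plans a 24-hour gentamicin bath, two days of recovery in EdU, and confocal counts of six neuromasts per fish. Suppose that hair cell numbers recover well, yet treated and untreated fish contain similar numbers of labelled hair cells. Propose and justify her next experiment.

Model answer. A day separates the start of damage from the start of detection. Over such a gap, a quick response can subside while ordinary growth carries on and obscures it. Screens of mixed stem cells suffer from this: cells that differentiate promptly are swamped by multiplying neighbours, so sampling after several days overlooks potent inducers.

In her fish, precursors may replicate their DNA during the bath and produce unlabelled hair cells, tempting her to dismiss division. In zebrafish, EdU given only after a day of gentamicin can miss the regenerative increase altogether, probably for this reason. For medaka, that remains a suspicion.

She should therefore add EdU with the gentamicin and chase in plain medium, starting from the zebrafish conditions of 500 µM and a 48-hour chase. Alongside, she should label one group after washout and another across both periods, each with matched undamaged controls. If timing is responsible, excess labelled hair cells should appear in the two groups given EdU during the bath.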